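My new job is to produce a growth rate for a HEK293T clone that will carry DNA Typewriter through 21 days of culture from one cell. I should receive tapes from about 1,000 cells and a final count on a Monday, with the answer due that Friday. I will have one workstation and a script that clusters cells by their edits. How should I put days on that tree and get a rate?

My first choice would be to infer topology and times together in SciPhy, but a thousand cells need about two weeks, and I have four days.

The tempting compromise is to hold the UPGMA tree still and let SciPhy work out only the dates. I must not do that. On HEK293T Typewriter data it yields more than twice the growth rate, even though the very same topology behaves sensibly when simply scaled.

So I'll compute distances that take insertion order into account, run UPGMA and multiply every branch by 21 divided by the root height. If that height were 7, each branch would triple. Then I'll fit a constant-rate birth-death-sampling model with those times locked. I'll estimate the sampling fraction, since the counted value pulls growth downward.

Subtracting death from birth gives r. I'll set exp(21r) beside the count and ln(2)/r beside our usual doubling time. I expect a rate a little above what joint inference would give, with splits up to several days earlier. On Friday I'll hand over the rate and both comparisons, and leave out the node dates.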